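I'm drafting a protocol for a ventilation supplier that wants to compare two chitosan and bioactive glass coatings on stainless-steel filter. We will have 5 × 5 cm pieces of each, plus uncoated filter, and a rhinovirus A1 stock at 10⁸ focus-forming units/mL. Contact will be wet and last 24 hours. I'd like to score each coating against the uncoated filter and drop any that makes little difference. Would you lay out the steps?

Your comparison suits this job. An uncoated reference causes trouble when it wipes out most of the recoverable virus by itself. Coronavirus OC43 falls by about 4.5 log on wet steel filter in a day, and a near-zero score then cannot tell you that a coating is inactive. Rhinovirus loses only about 1 log on the same material, which leaves ample room to see a coating work. Follow the ordinary ISO 21702 approach.

1. Set out three pieces of each coated filter and three uncoated pieces, plus three more uncoated pieces for immediate recovery.

2. Run the routine checks that washings from the specimens neither harm the assay cells nor go on inactivating virus after recovery.

3. Pipette 400 µL of your stock onto each test piece, and spread it under a 4 × 4 cm film.

4. Wash the immediate-recovery pieces straight away and titrate the washings to confirm your starting level.

5. Incubate the others for 24 hours at 25 °C with humidity over 90%.

6. Recover virus from every piece with the same volume and technique. Titrate serial dilutions, and convert the counts to focus-forming units per cm².

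7. Take log₁₀ values and average each triplicate. Apply the usual validity checks, including agreement between replicates and adequate recovery from the uncoated pieces.

8. For each coating, subtract its mean from the 24-hour uncoated mean, and report the difference with its spread. If a coated titre is below the detection limit, give the reduction as a minimum.

A result of 2 log would mean a hundredfold less infectious rhinovirus than on uncoated filter, and a result near zero would mean little activity in this exposure. Rank the two coatings on that figure, and drop either one if it fails to improve clearly on the uncoated filter.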